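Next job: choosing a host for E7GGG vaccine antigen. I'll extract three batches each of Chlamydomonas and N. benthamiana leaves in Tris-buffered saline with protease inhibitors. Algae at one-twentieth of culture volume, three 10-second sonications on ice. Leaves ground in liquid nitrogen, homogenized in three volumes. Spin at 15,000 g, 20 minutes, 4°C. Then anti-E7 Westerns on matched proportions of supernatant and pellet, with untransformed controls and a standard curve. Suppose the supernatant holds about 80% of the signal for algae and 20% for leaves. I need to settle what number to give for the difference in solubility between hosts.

Solubility here means staying in the supernatant in a particular buffer, so could the buffer be creating the gap? Detergent, urea or a very different pH might shift either percentage. However, both hosts get the same mild saline buffer and the same spin, and three volumes of buffer should keep the leaf extract reasonably near neutral. Recovery without detergent or denaturant is also exactly the property I want in a vaccine antigen. That a harsher buffer might release more from the leaf pellet doesn't alter this comparison.

For each batch, I'll convert the bands to amounts using the standard curve and calculate supernatant divided by supernatant plus pellet. Matched loading makes those fractions comparable despite the different extraction volumes.

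I'll report about 80% soluble for Chlamydomonas and 20% for N. benthamiana under these extraction conditions. That is a difference of 60 percentage points, or roughly fourfold in soluble fraction, and I'll show the three batch values alongside each mean. On solubility, the alga is the host to choose.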